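Fifteen seconds with metal beads turns a kidney stone into slurry, and that slurry can grow microbes that brief hand grinding misses. The organisms probably stay shut inside the coarser fragments, so the culture reports fewer than the stone holds.

I also read about catheter pieces implanted under rodent skin. An active antibiotic can fail against bacteria in intact tubes, probably because host tissue plugs them, yet work when the tubes are split lengthwise. Both procedures disappoint when something can't get across the surrounding material.

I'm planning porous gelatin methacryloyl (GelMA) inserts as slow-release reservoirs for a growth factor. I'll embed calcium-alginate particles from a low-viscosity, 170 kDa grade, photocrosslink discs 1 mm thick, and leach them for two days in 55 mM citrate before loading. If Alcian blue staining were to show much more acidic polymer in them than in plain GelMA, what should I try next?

My first impulse would be stronger citrate, but this is another procedure with an obstacle in the route. The stone is the closer match, since something has to come out, while the catheter warns me against blaming the agent. Citrate may have removed the calcium perfectly well, leaving long alginate chains that probably can't thread through the GelMA. I could waste weeks on baths, or mistake binding to residue for slow release from pores.

I can't pulverize or split inserts that I need whole, so I'd reduce the size of what must escape. Alginate of 170 kDa can stay put for two days, whereas about 16 kDa can clear from small 1 mm discs in that time. I'd stir 20 mg/mL alginate at 80 °C for three days, dialyze with 3.5 kDa tubing to keep the shortened chains, freeze-dry and remake the particles.

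This doesn't hold in every lab, so I'd compare fluorescein-labeled heated and unheated alginate, imaging the centers before and after 48 hours of leaching. If signal persisted, I'd leach longer and measure the chain length.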